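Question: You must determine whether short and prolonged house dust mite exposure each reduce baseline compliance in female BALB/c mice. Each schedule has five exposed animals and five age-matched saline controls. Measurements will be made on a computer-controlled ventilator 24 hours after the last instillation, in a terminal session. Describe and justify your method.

Model answer: Lung growth during the longer schedule is no obstacle, because each schedule has age-matched controls.

The brief does, however, name a property without naming the test that defines it. When a material responds nonlinearly, tests with different origins and spans yield different quantities under one name, and the most convenient may scarcely register the change.

After either schedule, oscillometric compliance falls by about 3% and partial-loop compliance by about 6%. Groups of five would probably make both exposures seem mechanically harmless. Full-range compliance from degassed lungs falls by about 35%, probably because all lungs start equally empty.

I would therefore specify full-range compliance, which needs only three or four mice per group. After any smaller maneuvers, I would ventilate the deeply anesthetized mouse with pure oxygen for about five minutes and close the airway for another five. I would then inflate slowly to 40 cmH₂O, withdraw to −10, and calculate ΔV/ΔP on deflation at about 3–7 cmH₂O. Having excluded leaks and incomplete degassing, I would base each comparison on that value, even if the smaller maneuvers showed nothing.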